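A quick reader of an NMR fit to cocoa butter might take its alpha-crystal component as proof of alpha crystals. Yet that component can appear when X-rays show none, probably because the single curve allotted to the other crystals cannot describe their whole signal.

Likewise, a four-point model of where remembered dots drift in a picture always returns four attracting locations. If there are more, it blends neighbours and misplaces them. In each case, a decision made before fitting comes back looking like a finding.

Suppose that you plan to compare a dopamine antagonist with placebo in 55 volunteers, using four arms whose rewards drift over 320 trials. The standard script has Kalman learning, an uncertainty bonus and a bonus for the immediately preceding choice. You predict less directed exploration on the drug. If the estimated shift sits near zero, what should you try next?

Examine what the script decided beforehand. It allows one remembered choice, much as those models allow one curve or four points, and anything beyond that allowance must be expressed elsewhere. People repeat choices from several trials back, and because those arms are relatively certain, the exploration coefficient sinks. If the drug reduces repetition, the placebo coefficient is dragged down further than the drug coefficient, closing a real gap. Direct evidence for such masking is thin, so the null may survive.

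A previous-choice bonus is nevertheless insufficient assurance that perseveration is controlled. Refit with the full history.

1. Zero each arm's trace at the start of a session. After every choice, multiply all traces by 1 − α and add α to the chosen arm's, estimating α between 0 and 1.
2. Estimate hierarchical drug shifts on trace weight, logit α, exploration and inverse temperature.
3. Cross-validate Kalman uncertainty against a count of distinct other arms sampled since each arm's last selection. The count may fit as well or better.
4. Simulate drug effects on trace weight or α alone, and confirm that neither is recovered as changed exploration.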